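A plant biologist would naturally assume that more of a membrane lipid draws more of its fluorescent sensor to the membrane. Yet I read that in Arabidopsis roots a PtdIns(4,5)P2 sensor can stay in the cytosol while that lipid soars. Perhaps native proteins outcompete it, or the lipid turns over too quickly.

T cells offer something similar. They can recognise normal cells and release their granules while making hardly any of the cytokine TNFα, probably because cytokine production takes stronger stimulation. In both cases, the signal asks for more than the event of interest, so real events get scored as nothing.

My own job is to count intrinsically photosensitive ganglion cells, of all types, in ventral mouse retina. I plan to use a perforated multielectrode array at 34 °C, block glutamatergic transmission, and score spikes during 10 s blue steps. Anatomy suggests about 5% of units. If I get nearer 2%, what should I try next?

My signal also asks for something extra. Melanopsin current corresponds to the lipid or the recognition, and unaided spiking to sensor movement or TNFα. A weak current probably adjusts ongoing firing without starting any, so I could lose two thirds of my cells and keep mostly the M1 type. Other labs' results are mixed, so I need to check this here.

As with the T cells, I want two readouts. But I can't simply switch to a better assay, as with the lipid, because the drug-free alternative misses most cells that blockade finds.

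Before adding drugs, I'll interleave ten 10 s steps each of melanopsin-high and melanopsin-low light, matched for cones and both saturating rods. I'll require extra late firing to the high spectrum (p < 0.0025) without a corresponding gain at onset. Then I'll run blockade, gauge false positives for both tests in melanopsin knockouts, and provisionally accept cells passing either.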